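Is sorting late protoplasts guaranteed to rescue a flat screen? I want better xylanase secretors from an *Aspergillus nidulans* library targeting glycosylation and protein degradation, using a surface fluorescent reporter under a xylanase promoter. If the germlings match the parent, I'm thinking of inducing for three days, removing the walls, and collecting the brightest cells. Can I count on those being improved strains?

No, although it is worth trying. If you stop at germlings, you risk discarding good clones. In *Trichoderma reesei* with a cellulase reporter, this type of library can match its parent early despite containing hypersecretors, while protoplasts made after 72 hours on cellulose can stay fluorescent and show a brighter subpopulation. Even there the evidence is thin, and sorting has not been shown to outperform random picking. Your fungus and reporter could differ in both timing and the signal left after digestion.

Run a pilot with a marker-matched parent, since a restored marker might alone change growth on the inducing substrate. Induce both on xylan for about three days, make protoplasts in stabilized buffer, filter, and confirm that they fluoresce. Gate for size, then regenerate enough to get about 20 bright and 20 random clones. Measure their secreted xylanase per unit of mycelial protein in flasks alongside the parent.

If the profiles still overlap, try a later harvest before falling back on random clones. Adopt the sort if bright clones secrete more than random ones, and otherwise assay supernatants directly.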